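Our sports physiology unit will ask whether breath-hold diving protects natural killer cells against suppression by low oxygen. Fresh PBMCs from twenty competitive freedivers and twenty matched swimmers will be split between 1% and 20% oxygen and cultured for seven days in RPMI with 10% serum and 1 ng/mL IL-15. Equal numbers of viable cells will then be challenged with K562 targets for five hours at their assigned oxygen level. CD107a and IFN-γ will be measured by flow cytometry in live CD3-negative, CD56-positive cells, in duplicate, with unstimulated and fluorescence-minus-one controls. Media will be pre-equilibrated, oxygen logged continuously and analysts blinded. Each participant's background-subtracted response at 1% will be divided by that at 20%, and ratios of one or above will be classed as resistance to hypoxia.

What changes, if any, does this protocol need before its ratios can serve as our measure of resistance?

Seven days in 1 ng/mL IL-15 is a long time on modest cytokine support, and the ratio depends on what that week does to both cultures. Longer exposure need not give a cleaner measure of hypoxic suppression. An early loss of function at 1% may level off while the 20% culture continues to decline, so the gap could widen and then close. A participant responding at 30% when fresh and 5% in both cultures would be classed as resistant. With a small, background-subtracted denominator, noise alone could also carry the ratio above one.

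The week may also change which cells are tested. If low oxygen kills the more vulnerable NK cells, the survivors may respond well. Equalising viable PBMCs does not correct this, and it leaves NK numbers free to differ. Fewer NK cells in a well means more targets for each, which tends to raise the fraction degranulating until target contact saturates. The donor who loses most NK cells could therefore obtain one of the best ratios.

Other concerns are adequately handled. Pre-equilibrated media, logging and challenge at the assigned oxygen level make substantial reoxygenation unlikely. Unstimulated wells account for spontaneous activation, while fluorescence-minus-one controls and blinding protect the gating. Matched swimmers are a sensible comparison, although a difference would show an association with freediving and could reflect who takes up the sport.

I am confident that the ratio cannot stand alone as proposed, though whether the seven-day control actually fades is uncertain. I recommend fixing the culture period with a small pilot, testing a few donors fresh and after one, three and seven days at both oxygen levels. Adopt the earliest time at which hypoxic suppression is clear and the 20% response remains strong, keeping seven days only if it meets that standard.

Two precautions should accompany the main study. Count viable NK cells before and after culture, reporting recovery and using those counts to equalise the NK-to-target ratio. Then analyse the ratios as a continuous measure beside the absolute responses, dropping the cutoff at one, since divers retaining 80% of their response against swimmers retaining 40% would show substantial protection without anyone being classed as resistant.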